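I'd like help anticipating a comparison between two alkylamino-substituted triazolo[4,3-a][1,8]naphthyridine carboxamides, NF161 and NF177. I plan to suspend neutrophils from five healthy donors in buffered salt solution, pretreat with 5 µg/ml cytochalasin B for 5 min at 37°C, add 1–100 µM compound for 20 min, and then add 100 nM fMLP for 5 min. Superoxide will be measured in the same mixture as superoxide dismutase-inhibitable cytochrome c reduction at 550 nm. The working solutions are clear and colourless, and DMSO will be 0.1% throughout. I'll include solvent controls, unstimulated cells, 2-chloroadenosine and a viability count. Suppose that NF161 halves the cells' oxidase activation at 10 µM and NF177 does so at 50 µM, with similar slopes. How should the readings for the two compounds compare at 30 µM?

NF161 should give the clearly lower reading. Assuming Hill slopes near 1 and complete inhibition at high doses, expect roughly 25% of the stimulated solvent control with NF161 and roughly 63% with NF177, after subtracting unstimulated values.

The remaining fraction is 1/(1 + concentration/IC50), and 30 µM is three times NF161's IC50 but only 0.6 times NF177's. Steeper slopes would widen the gap, with a slope of 2 giving about 10% and 74%.

Since the compounds stay in the detection mixture, could they alter the signal directly? Clear, colourless solutions will contribute essentially nothing at 550 nm, and any direct reduction of cytochrome c would also occur with superoxide dismutase and be subtracted. Scavenging would require them to compete with cytochrome c's fast reaction with superoxide, and these carboxamides have no obvious group for that, such as a catechol, quinone or redox-active metal.

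The readings should therefore reflect oxidase activity, with about 75% inhibition by NF161 against a little under 40% by NF177.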